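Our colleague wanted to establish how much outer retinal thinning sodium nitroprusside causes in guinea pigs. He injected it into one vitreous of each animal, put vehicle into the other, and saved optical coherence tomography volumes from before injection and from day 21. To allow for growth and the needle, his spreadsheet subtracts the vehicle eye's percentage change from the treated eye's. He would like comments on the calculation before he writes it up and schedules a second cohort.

The baselines are valuable, but the subtraction assumes that nothing in the vehicle eye was caused by the drug. In ground squirrels, damaging doses of nitroprusside can injure that eye too. If one retina lost 35% and the other lost 25% to the drug, the spreadsheet would credit it with only ten percentage points. The evidence is thin, the mechanism is unknown, and guinea pigs may differ, so he needs to check directly.

For the finished cohort, he should compare each vehicle eye with its own baseline, look for disrupted outer bands, and present the two sides separately. Matched unexposed animals, if available, would help account for growth. Any difference between eyes should be described as a possible underestimate, with no fixed correction applied.

The second cohort should proceed as follows, and the first step matters most.

1. Allocate some guinea pigs at random to vehicle in both eyes, balanced for age and injection date. They capture growth and needle effects without drug exposure. Give the rest drug and vehicle as before, allowing for some that do not respond.
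2. Image both sides at baseline and on days 1, 3, 7, 14, and 21. Early distortion can confuse thickness readings, so assess thinning from day 14, provided it has subsided in this species.
3. Sample several registered locations in each volume. Since damage may be patchy, have someone unaware of treatment score band integrity and lesion extent as well.
4. Convert each eye's measurements to a loss, 1 − later thickness/baseline thickness, and average the two eyes of each control animal.
5. Subtract the controls' mean loss from the mean loss of drug-injected eyes. Base the confidence interval on the number of animals.
6. Make the same comparison for the opposite eyes of dosed animals, and report how many show lesions. Damage beyond that in the controls would indicate that the original subtraction was discarding part of the drug's effect.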